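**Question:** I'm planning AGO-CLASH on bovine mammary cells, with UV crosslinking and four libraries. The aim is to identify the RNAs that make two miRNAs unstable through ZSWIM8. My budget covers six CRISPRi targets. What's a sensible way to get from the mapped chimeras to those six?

**Best answer:** You'll observe the beginning of a process and be betting on its end. With further hurdles in between, promising starters often drop out. Stem-cell cultures can be full of cells marked as pancreatic progenitors, yet make hardly any insulin-producing cells.

Similarly, your most abundant chimeras may be harmless binders, probably lacking the 3′ pairing needed for decay, and could crowd out real triggers. The evidence is from mouse, and mixed across labs.

Count any credible peak as bound. Filter for a perfect seed match, at most seven straight mismatches after it, six straight pairs in the miRNA's last 13 bases, and conservation of both paired segments. Take the three per miRNA with the most negative predicted energy for the 3′ region alone, after verifying that this recovers bovine counterparts of known triggers.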